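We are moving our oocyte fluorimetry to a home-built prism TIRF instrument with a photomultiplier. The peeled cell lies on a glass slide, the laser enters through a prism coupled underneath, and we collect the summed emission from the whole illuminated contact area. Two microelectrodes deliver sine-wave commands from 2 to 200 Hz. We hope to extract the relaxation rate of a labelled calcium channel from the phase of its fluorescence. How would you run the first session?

Start with the slide. Membrane sealed onto glass acts as a low-pass filter, adding phase lag that your electrodes miss. An antistick albumin film is too thin to cure this; current needs a watery polymer spacer that fits inside the evanescent field. Polyethylenimine does the job, positive charge notwithstanding. Incubate the clean slide for 30 minutes with roughly 8.6 mg/mL of the 750 kDa polymer in saline, flush well and mount the cell wet. Your upper frequencies are unvalidated, so measure the contact area's bandwidth with di-8-ANEPPS and stay well below it.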